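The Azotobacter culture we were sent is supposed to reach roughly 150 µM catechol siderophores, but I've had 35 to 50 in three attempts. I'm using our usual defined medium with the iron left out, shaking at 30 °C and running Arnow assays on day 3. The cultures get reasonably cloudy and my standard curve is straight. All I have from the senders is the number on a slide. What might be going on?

My best bet is that your medium differs from theirs, especially in its metals.

- Trace iron may be repressing production. Use plastic or acid-washed flasks, Chelex-treat the sugar stock and passage twice without iron.
- Molybdate affects Azotobacter catechol output, so compare your usual level with none and 1 µM.
- Carbon source can change siderophore output even when growth looks fine. The best one varies by strain, so compare glucose, succinate and sucrose in parallel.
- Aeration or timing may be limiting. Fill flasks to a fifth or less and sample on days 1 to 6, assaying promptly because catechols oxidise.

Before growing more, ask the senders for their recipe, carbon and nitrogen sources, harvest day and standard. Arnow counts catechol groups, so 50 µM protochelin is roughly 150 µM in dihydroxybenzoate equivalents, and different units could explain the whole gap. If the units match, run their medium beside yours.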